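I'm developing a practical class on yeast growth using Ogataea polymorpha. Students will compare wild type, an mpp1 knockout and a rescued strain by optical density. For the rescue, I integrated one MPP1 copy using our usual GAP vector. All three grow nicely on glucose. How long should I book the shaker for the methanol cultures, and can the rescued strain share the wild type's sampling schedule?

Book several days for a pilot, because your rescue may be incomplete. Methanol normally induces this activator strongly, and GAP need not keep up. A single GAP-driven replacement means slow methanol growth in Komagataella phaffii and none in Candida boidinii, with weakened target expression. That knowledge rests on few strains, so you will have to establish the severity in Ogataea.

Make a rescue with MPP1's own promoter and grow it beside verified one-, two- and three-copy GAP strains. Collect RNA before switching carbon source and hourly for four hours afterward. Quantify MPP1, alcohol oxidase, DAS and FLD1, using ACT1 for normalization and the native-promoter rescue on glucose as calibrator. Look for strains that start ahead and then trail the control.

Whenever you read density, test the supernatant with Nash reagent. Formaldehyde should appear briefly and clear, and a lasting signal suggests pathway imbalance.

Take the lowest copy number that grows and clears formaldehyde like the control, and set class sampling times from its curve. If students will vary methanol concentration, give them the native-promoter rescue.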